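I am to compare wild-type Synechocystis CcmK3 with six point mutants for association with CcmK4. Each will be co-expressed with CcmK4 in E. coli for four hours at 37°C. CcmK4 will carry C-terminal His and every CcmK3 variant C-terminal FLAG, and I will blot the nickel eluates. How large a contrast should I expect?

The obvious worry is that CcmK3 is insoluble alone, but every culture will contain CcmK4, which rescues the wild type.

What bothers me more is assuming that a label cancels out because all samples share it. A label alters its carrier, and so can change how much a mutation seems to matter. In fission yeast, a fluorescent tag on a wall-building enzyme partly corrects a division mutant, shrinking its difference from equally tagged controls.

My shared labels are the two C-terminal tags. Yeast can't tell me the direction, but this arrangement is known to underreport CcmK3–CcmK4 association. I should expect a weak wild-type band, leaving little room to separate partial defects from complete ones.

Tag position therefore needs fixing before mutagenesis. C-terminally tagged CcmK4 gives multiple bands, probably through proteolysis, and same-end tagging weakens detection for unknown reasons. I'll move His to CcmK4's N-terminus and keep FLAG on CcmK3's C-terminus. With His-tagged plus FLAG-tagged CcmK4 as the positive control, I expect a clear wild-type band, somewhat below that control. I'll check bait recovery in each mutant lane before scoring it.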